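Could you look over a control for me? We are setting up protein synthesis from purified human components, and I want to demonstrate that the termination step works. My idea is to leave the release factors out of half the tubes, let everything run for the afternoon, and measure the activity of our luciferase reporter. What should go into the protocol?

Add a Western blot. After hours without eRF1 and eRF3, luciferase activity is only slightly reduced, but some product runs as slower, RNase-resistant bands, so activity alone can miss the defect. Findings differ across labs, so test your own mixture. Use an N-terminally tagged reporter, and divide each reaction, with and without the factors, between the enzyme assay and the blot. If activity collapses on omission, keep that assay. If it holds up and bands shift, score the shift. If neither changes, measure peptide release directly and look for contamination.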